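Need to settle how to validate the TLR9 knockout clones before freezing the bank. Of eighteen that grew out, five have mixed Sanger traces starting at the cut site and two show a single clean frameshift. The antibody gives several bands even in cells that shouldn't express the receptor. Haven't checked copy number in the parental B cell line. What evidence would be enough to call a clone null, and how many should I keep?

Call a clone null when every allele carries a disruptive edit, no wild-type sequence remains, and it has lost its TLR9 response while responding normally to another stimulus. Keep three independent clones, ideally from two guides. Skip the antibody, and don't rely on qPCR, because nearly all the TLR9 coding sequence is in the last exon, so frameshifted transcripts can escape decay.

Take all seven forward, and freeze a couple of provisional vials of each now. Mixed traces starting at the cut usually mean different edits on different alleles, though one may be wild type or in frame. Run them through ICE or TIDE against the parental trace, then deep sequence the amplicons of promising clones. Reject any with wild-type or in-frame alleles, and subclone those whose allele ratios suggest a mixture.

The two clean frameshifts could be identical edits on all copies, but a large deletion removing a primer site, or loss of heterozygosity, looks the same. Resolve them with a PCR spanning several kilobases and copy number ddPCR near the cut. Include the parental line, which tells you how many alleles to account for.

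For function, treat with a class B CpG such as ODN 2006 for human cells or ODN 1826 for mouse, at about 0.1, 0.5 and 2.5 µM, alongside its GpC control. Measure CD86 or a cytokine at 24 to 48 hours, first confirming a clear parental response. A null should show no CpG-specific response but still respond to R848 or CD40L. Restoring the response with guide-resistant TLR9 in one clone is the best evidence of specificity, and can follow banking.

Bank about ten vials per clone after mycoplasma and identity testing, along with the parental line and two unedited clones from the same process, since clonal variation can mimic a phenotype. If fewer than three pass, revisit any unresolved clones among the other eleven before editing again.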